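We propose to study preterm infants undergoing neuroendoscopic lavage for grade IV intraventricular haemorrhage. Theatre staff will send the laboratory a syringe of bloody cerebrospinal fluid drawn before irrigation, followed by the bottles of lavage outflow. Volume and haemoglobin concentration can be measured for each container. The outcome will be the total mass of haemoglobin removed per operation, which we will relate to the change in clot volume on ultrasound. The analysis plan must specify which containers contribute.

All containers will contribute. The choice of fraction matters when this fluid is used to grow neural stem cells, because the pre-irrigation sample gives cultures about two thirds CD133-positive at passage 3 and lavage gives only about a quarter. Our outcome, however, is the total haemoglobin removed, and haemoglobin in the last bottle counts just as much as haemoglobin in the syringe. Leaving out the lavage would understate it.

For each container, we will record the volume, break up any clots, mix thoroughly and lyse an aliquot so that both cellular and free haemoglobin are measured. Dilute outflow will be assayed with a method suited to low concentrations. We will multiply each concentration in g/L by the corresponding volume in litres, then add the products to obtain grams removed. Concentrations will not simply be averaged, since the containers hold very different volumes.

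The sum across the syringe and every lavage bottle will be each infant's outcome, and we will plot it against the change in clot volume.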